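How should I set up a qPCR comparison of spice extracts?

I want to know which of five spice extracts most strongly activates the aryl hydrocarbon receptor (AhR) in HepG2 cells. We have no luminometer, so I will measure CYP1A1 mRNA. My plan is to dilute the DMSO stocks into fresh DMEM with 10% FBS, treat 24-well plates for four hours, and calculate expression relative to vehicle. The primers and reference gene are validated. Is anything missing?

**Best answer:** Change the fluid you dose in. Fresh DMEM activates AhR by itself, even after dark storage, so your calibrator may already be induced. In reporter cells, that background can be a couple of hundred times the level in phosphate-buffered saline (PBS). FBS removes anywhere from a third to nearly all of it, unpredictably. Your fold changes could therefore be both small and inconsistent, and a reference gene cannot correct that.

1. Seed in normal medium the day before.
2. Dilute the extracts in warm calcium- and magnesium-free PBS. Use a pilot dilution series to choose non-toxic doses below saturation, and match DMSO throughout, for example at 0.1%.
3. Include vehicle, extracts and a known agonist in at least triplicate, each with and without the antagonist CH-223191 at 10 µM.
4. Aspirate the medium, rinse gently with PBS, and add 500 µL of treatment per well.
5. Incubate for four hours at 37°C. Check attachment, because this buffer loosens cells, then aspirate gently and lyse for RNA. Measure viability in parallel wells.
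6. Calculate ΔCt = Ct(CYP1A1) − Ct(reference). Subtract the mean ΔCt of vehicle in the same fluid to obtain ΔΔCt. Fold induction is 2^(−ΔΔCt).
7. Repeat the key comparisons in pure adult human serum, which also has a low background. The strongest extract in PBS may lose its lead in serum, so report each ranking with its fluid.

Inhibition by the antagonist supports AhR dependence, although partial inhibition does not rule it out. Use serum if you move on to CYP1A1 protein or longer treatments.

The evidence is limited to carcinoma lines, and your mRNA background may differ in size. Check it on several days by running vehicle in PBS, human serum and your medium, with and without antagonist. You want low, steady expression that the antagonist hardly changes.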